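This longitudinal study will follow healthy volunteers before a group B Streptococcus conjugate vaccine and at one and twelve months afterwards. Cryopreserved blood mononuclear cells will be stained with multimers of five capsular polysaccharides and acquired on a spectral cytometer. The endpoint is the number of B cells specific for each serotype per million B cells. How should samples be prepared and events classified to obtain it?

Probe signal arises from B cell receptors, but also from Siglecs, especially Siglec-9, which contribute to multi-serotype staining by these sialylated capsules. Spectral unmixing cannot remove real binding. Samples will therefore receive 10 µg/mL anti-Siglec-9 before the multimers to reduce it. Each serotype will have a unique fluorochrome pair, and only cells positive for that pair and negative for all remaining probe colours will count. Multi-serotype cells will be tabulated separately. Because this rule already excludes them, we will compare unblocked, isotype-treated and blocked aliquots of one sample to establish whether blocking alters the endpoint.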